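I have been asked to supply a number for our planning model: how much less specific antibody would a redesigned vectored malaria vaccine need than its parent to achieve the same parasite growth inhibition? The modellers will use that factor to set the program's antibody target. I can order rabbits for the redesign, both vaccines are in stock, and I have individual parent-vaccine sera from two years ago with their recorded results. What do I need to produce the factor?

The factor is a ratio of EC50s, and any error in it goes straight into the target. It is tempting to take the parent's value from the freezer. However, rabbit cohorts given the same vectored malaria vaccine can differ two- to threefold per microgram of specific IgG, even after the old sera are reanalyzed. I could hand over a threefold saving that has nothing to do with the redesign. I can't apply a correction, because the cause is unknown and the evidence too scant to give a frequency or a ceiling.

So my main requirement is a new parent-vaccine group, on its original regimen, in the same study.

1. I'll ask what the smallest useful factor is, and choose group sizes from that and the between-rabbit spread of log EC50.
2. I'll randomize one batch among redesign, parent and negative control, keeping the time from final dose to bleed equal.
3. I'll assay all samples together with groups balanced across plates. Specific IgG will come from ELISA against one tag-free antigen, converted to mass with affinity-purified specific IgG.
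4. I'll titrate each rabbit's purified IgG in the growth assay, multiply the concentrations by its specific-to-total ratio and interpolate the 50% point. Any rabbit that falls short gets a lower bound.
5. I'll put the old sera through both assays individually, never merging them with the new parent group. If they miss their recorded values, I'll investigate assays and storage. If they match, the measurement looks stable, but they still can't serve as comparator.
6. I'll compare old and new parent groups for a shift, remembering that this won't explain one and that small groups can overlook one.

The modellers will get the concurrent parent's geometric mean EC50 divided by the redesign's, with its confidence interval. I'll send specific IgG levels too, since needing less antibody is little help if far less is made. If the parent group is refused, I'll mark the factor as exploratory. My order will cover all three groups.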